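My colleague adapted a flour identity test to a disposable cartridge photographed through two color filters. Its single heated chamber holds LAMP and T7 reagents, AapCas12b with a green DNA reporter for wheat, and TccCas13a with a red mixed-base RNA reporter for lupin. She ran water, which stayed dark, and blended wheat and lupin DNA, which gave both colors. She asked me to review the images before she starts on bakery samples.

A color records that a reporter was cut, whichever enzyme cut it. Activated AapCas12b can cleave mixed-base RNA as well as DNA, so wheat alone might produce both colors in this chamber. Her controls cannot show this, because water leaves Cas12b inactive and the blend should light both anyway.

I recommended loading a complete cartridge with abundant wheat DNA alone and comparing its red intensity with a blank. This pairing interferes in some laboratories and apparently not in others, so her own cartridge must decide. If red stays at baseline, she can keep the design.

If red appears, and still does with Cas13a omitted, she should detect lupin with HheCas13a and poly(U), which AapCas12b spares, using poly(T) for wheat. HheCas13a does not always perform in one pot, so she must first screen primers and guides for a usable signal. TccCas13a would then be suitable only as an internal control, provided wheat itself counts as proof of a valid sample. The revised cartridge must pass blank, wheat-only, lupin-only and blended runs.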